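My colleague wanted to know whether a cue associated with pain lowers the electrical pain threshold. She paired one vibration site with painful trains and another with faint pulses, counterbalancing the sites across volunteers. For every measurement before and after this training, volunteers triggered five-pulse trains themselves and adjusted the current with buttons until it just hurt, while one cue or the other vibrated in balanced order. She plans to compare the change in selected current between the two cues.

Her planned comparison is appropriate. Button-set thresholds cause trouble when the chosen current is carried into computer-delivered trials and assumed to remain borderline. Once people lose control over the stimulus and receive it unpredictably among painful ones, it can hurt on most trials, even after the train is shortened. Such designs need a downward correction and a realistic pilot.

Here, the volunteers triggered and adjusted the trains at every measurement, and the selected current is itself the outcome. No result depends on that current feeling the same when imposed. Control and anticipation were alike for both cues at both times, so she has no reason to lower the target or remove pulses.

She should calculate each person's change in current for the pain-paired cue, subtract the change for the safe cue, and report the average with a confidence interval. A negative value means that threshold fell with the pain-paired cue relative to the safe one. Drift shared by the cues drops out of this difference. Her conclusion will concern thresholds for self-delivered stimulation.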